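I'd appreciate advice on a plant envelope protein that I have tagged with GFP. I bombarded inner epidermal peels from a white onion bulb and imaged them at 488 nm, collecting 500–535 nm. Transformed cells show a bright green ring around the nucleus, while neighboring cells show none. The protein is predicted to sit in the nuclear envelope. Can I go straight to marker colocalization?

Green rings arise when GFP surrounds an organelle, but in photosynthetic cells chloroplast autofluorescence can also draw them, which calls for lifetime or spectral identification. Your bulb epidermis has no chloroplasts, so that concern does not apply, and you can go ahead.

Coexpress a red nuclear envelope marker, image the channels sequentially in moderately expressing cells, and compare line profiles across the nucleus. Keep untransformed neighbors as your baseline. Check the cortical endoplasmic reticulum too, since it is continuous with this envelope. If the ring is enriched and matches the marker, report nuclear envelope localization.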